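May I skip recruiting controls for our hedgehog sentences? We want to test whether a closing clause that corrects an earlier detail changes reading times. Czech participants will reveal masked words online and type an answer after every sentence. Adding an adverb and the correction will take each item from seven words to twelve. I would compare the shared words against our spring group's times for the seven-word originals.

Please recruit new controls. In exactly this kind of online Czech task, groups given lengthened sentences spend roughly a quarter less time on the unchanged words. The explanation remains uncertain, but your analysis would assign that gap to the correction.

First, randomize readers within one period to short or long sentences containing no correction. Compare shared-word log times without subtracting anyone's baseline speed. If the confidence interval rules out a gap that matters, run your planned conditions side by side. Otherwise, start by trying twelve-word controls without corrections, recruited together with the correction group.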